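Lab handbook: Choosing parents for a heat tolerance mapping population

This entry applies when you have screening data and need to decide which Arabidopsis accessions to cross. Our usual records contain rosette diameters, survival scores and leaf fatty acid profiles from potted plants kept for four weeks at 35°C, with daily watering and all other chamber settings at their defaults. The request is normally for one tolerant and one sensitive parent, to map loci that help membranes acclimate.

Crossing the best and worst performers straight away could commit you to mapping tolerance of dry air. Failure at ordinary chamber humidity does not establish an accession's heat limit.

1. Retrieve the humidity record. Prolonged growth above about 32°C calls for at least 80% relative humidity, probably because roots otherwise cannot keep up with water loss, even in wet soil.
2. If humidity was lower or unknown, rescreen the candidates at 35°C in both default and humidified air. An accession that recovers at 80% was not limited by temperature alone.
3. Log conditions at rosette height throughout, because the display may not reflect what plants experience. Include wild type to test the 80% minimum, which comes from one laboratory's practice.
4. Profile expanded leaves after 25–30 days from plants still making leaves, since early or dying tissue misrepresents acclimation.
5. Choose parents whose differences persist in humid air, and score their descendants under those conditions so that you map the same trait.
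6. Make the crosses near 22°C, because even 29°C can halve seed yield.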